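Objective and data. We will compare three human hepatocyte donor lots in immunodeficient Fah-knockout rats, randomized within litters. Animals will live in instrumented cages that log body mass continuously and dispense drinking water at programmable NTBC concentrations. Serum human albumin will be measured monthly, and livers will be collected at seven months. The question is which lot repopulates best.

Exposure. Dispensers will switch by date, delivering 0.2 mg/L for seven days and 5 mg/L for four, repeatedly from day −7. They will not wait for a mass threshold. Mass is an unreliable indicator of hepatic injury in these rats however often it is sampled, and late rescue would leave few, selected survivors to compare. Mass alerts and clinical signs will prompt early rescue or humane endpoints only.

Validation. Because these settings rest on little evidence, untransplanted littermates will first undergo repeated cycles, with assessment of survival, ALT, AST and fibrosis. Timing will then be locked. Retrorsine pretreatment and cell number will be identical across lots.

Deviations. We will report every shortened or prolonged phase. Any overrun is a major deviation, since repeated nine-day phases can be fatal to around half of a group.

Outcomes. The primary comparison will be the human-marker-positive fraction of whole sections from three lobes, adjusted for litter. Albumin trajectories will be secondary. Survival will be reported for all randomized animals, and poorly engrafted survivors will remain in the analysis.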